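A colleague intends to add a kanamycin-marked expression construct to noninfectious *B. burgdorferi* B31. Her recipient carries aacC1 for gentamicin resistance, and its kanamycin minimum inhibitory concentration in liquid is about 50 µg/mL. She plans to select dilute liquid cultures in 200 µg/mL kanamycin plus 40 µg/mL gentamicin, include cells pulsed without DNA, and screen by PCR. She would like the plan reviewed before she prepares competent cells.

This pair of antibiotics deserves a second look, because it can cause trouble when the markers are added in the opposite order. Noninfectious B31 carrying the PflgB-aphI kanamycin cassette on a shuttle vector can grow in liquid at 40 µg/mL gentamicin, most likely as an effect of that cassette. Anyone adding aacC1 to such a strain should titrate gentamicin first, or untransformed cells may pass for transformants.

Her new selection, however, depends on kanamycin. About 50 µg/mL inhibits her recipient, and she will use four times that amount. Cells that fail to acquire the construct will be stopped. Gentamicin only maintains a marker that the cells already have, so any extra gentamicin tolerance in the finished strain has no bearing on which wells grow.

Her mock transformation and PCR screen are the ordinary checks, and they are sufficient here. She has no reason to add a gentamicin titration or increase either drug. She should proceed with 200 µg/mL kanamycin and 40 µg/mL gentamicin as planned.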